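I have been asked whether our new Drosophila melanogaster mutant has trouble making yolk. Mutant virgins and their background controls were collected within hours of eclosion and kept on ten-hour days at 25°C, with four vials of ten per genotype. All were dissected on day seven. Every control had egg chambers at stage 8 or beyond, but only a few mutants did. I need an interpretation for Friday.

Blaming dormancy because of the short days would wrongly dismiss a real phenotype. Timing becomes treacherous when newly eclosed females are held near 11°C, where yolk can appear early, dwindle around week three and return without warming. A single dissection could then catch two strains in different phases.

These flies lived at 25°C, however, where normal females have yolk within a week, as our controls do. I will compare the proportions as usual, with vials as replicates, and report that the mutant is deficient in yolky chambers at day seven.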